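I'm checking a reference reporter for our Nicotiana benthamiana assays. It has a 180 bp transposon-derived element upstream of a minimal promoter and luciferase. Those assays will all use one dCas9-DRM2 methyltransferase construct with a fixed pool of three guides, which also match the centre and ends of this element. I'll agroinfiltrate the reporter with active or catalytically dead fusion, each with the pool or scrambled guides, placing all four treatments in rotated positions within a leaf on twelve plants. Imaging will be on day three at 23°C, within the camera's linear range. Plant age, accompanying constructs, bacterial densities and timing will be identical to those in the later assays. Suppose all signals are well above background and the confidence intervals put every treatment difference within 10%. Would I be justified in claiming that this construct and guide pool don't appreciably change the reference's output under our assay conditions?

Guides that match a transposon-derived element give the fusion two plausible ways to affect your reference. DRM2 could methylate it, or bound dCas9 could obstruct transcription without any methylation. Your four treatments cover both, and also test for a guide-independent effect of the active enzyme. Differences between leaves and between positions can be large, but comparing within leaves and rotating across twelve plants makes them unlikely to cancel a real effect.

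Could the patches look equally bright while their outputs differed? Camera saturation would do that, as would background swamping weak signals, but you are within the linear range and well above background. With every confidence interval inside 10%, you would also have positive evidence that any difference is small.

The light on day three comes from luciferase made over the preceding hours, largely from unintegrated T-DNA copies. Some may have been made before the fusion accumulated, some copies may escape binding, and methylation may need longer to repress transcription. Equal brightness therefore would not show that the element is unmethylated, or that it would resist silencing in a stable line. But your claim concerns output under your assay conditions. The later assays share the timing, bacterial densities and accompanying constructs, so whatever spares the reference here should spare it there.

Similar reasoning applies to the possibility that the fusion or guides work poorly on this element. You would need a positive silencing control to argue that it withstands an effective methyltransferase. Here you are testing the very construct and pool you will use, and weak action on the reference is a perfectly acceptable reason for it to stay steady. Bisulfite sequencing or a longer time course might explain the result, but neither would change your decision to use it.

So yes, I would be confident in the claim and would run the check as designed. Given those results, report that this construct and guide pool change reference output by no more than 10% at day three under your conditions.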